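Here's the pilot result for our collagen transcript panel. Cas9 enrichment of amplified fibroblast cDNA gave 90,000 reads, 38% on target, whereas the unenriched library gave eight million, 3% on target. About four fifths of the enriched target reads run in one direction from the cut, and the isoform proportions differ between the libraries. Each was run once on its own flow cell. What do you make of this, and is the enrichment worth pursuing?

It's worth one more pilot with a modified prep. You gained about 13-fold in purity, but got roughly 34,000 target reads against 240,000 without enrichment, so you need seven times the yield to break even.

If you only dephosphorylated, that may be recoverable. The abundant 3' hydroxyls in cDNA probably still pick up adapters, which occupy pores without giving reads. Check for high adapter occupancy, and compare starting pore counts and run times to exclude a poor flow cell. Before dephosphorylating, block 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37°C for two hours, then 75°C for 20 minutes), and bead-purify.

The directional bias arises because Cas9 stays bound to the PAM-distal end, hindering ligation. Digesting it with a thermolabile protease, inactivated before A-tailing, should improve both balance and yield.

The isoform shift is probably technical. Cutting misses isoforms lacking the guide site and separates features on either side of it, while shorter fragments sequence more readily. To check, take unenriched reads containing the guide site, trim them at the cut and compare the same side in both libraries. If the proportions converge, guide placement explains it. Otherwise, you'd need replicates to separate bias from prep variation.

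A small panel may still fall short. If so, or if you need whole isoforms, use unenriched cDNA with barcoded biological replicates. Six per flow cell would give around 40,000 target reads each. Keep PCR cycles low and extensions long, since amplification underrepresents long collagen transcripts. If you need rare isoforms or many more samples, try hybridization capture, which preserves full-length molecules. Check counts per gene first, as COL1A1 and COL1A2 probably dominate and could be left off the probe panel.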